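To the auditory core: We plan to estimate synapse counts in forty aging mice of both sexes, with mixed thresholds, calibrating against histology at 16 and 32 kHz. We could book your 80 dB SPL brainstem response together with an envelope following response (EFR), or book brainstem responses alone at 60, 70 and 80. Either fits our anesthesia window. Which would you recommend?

Your first option samples the brainstem response only at the top of its range. Strong stimulation is attractive when subjects differ in sensitivity, but it can make a test less discriminating. In the ear, this may be because loud tones excite distant regions, or because fiber loss harms weaker responses more. If rectangularly modulated at 1000 Hz, your EFR would probably look like the better measure, and you would keep paying for it to recover information that a softer tone could supply.

Book the second option. With broad loss in aging mice, wave 1 amplitude at 60 dB SPL outpredicts amplitude at 80, mixed thresholds notwithstanding, and comes about level with the best EFR. Adding an EFR to it gains very little.

Since that guidance rests on one strain, we will keep all three levels, starting with 60 and increasing the averages for your weakest ears. Fit each amplitude separately against the counts, as collapsing them into a growth slope does not improve prediction. Choose the level within the training folds of a cross-validation that keeps each mouse's data together.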